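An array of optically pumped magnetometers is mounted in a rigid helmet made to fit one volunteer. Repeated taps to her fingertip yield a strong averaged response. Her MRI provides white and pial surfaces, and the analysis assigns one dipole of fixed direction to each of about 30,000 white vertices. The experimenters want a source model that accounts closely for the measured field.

A column with strength q and unit direction u produces the field b = qLu, where L is its three-component lead field. Changing u through an angle θ displaces it by 2 sin(θ/2).

Conventional MEG resolves roughly 15°, a displacement of 0.26. Full-resolution or patch-averaged white normals supply about 10°, or 0.17, so expect no gain.

Columns run from white position w toward its paired pial position p, suggesting u = (p − w)/‖p − w‖. This supplies about 25°, or 0.43.

Therefore preserve vertex pairs during decimation and recompute Lu. The threshold is unverified for these sensors, so check that free energy rises by more than 3.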